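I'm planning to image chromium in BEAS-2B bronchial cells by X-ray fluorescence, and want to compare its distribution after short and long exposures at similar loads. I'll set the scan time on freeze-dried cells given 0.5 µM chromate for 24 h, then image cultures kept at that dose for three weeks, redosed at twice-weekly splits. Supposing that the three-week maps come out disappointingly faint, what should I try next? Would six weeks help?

Both your scan time and your fallback assume that a continuing treatment at least preserves what it achieved at the start. Biological effects often shrink instead. In the marine microbe Schizochytrium, a permanently installed gene-silencing RNA loses some of its grip as the culture ages, possibly for want of an amplifying enzyme, so early readings flatter its later performance.

Your early reading is the one-day map. If the older cultures contain less chromium, you could mistake a real difference for poor sample preparation, or spend three more weeks waiting for a rise that never comes.

In another lung line, A549, chromium can sit at about a third of its 24 h level week after week, despite redosing. The cause is unknown, and for BEAS-2B this is only a suspicion. To settle it, measure digested pellets by mass spectrometry at 24 h, one week and two weeks, with the same harvest density, medium volume and time since dosing. If the level flattens out low, lengthen the scans to suit it. Then reduce the one-day dose to match, testing perhaps 0.05, 0.1, 0.2 and 0.5 µM and interpolating.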